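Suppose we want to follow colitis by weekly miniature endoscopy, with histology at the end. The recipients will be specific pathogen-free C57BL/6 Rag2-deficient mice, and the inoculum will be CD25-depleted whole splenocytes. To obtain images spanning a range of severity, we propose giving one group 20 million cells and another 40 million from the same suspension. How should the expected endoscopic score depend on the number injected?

The endoscope records inflammation, which depends on the absolute numbers of cells transferred. Begin with those numbers.

1. Let N be the total dose and f the CD4+CD25− fraction. The conventional T cell pool is approximately T = fN.
2. With f near 0.15, 20 million splenocytes give T = 3 million, and 40 million give T = 6 million.
3. Removing CD25+ cells leaves both B cells and CD25−Foxp3+ regulatory cells in the suspension.
4. Add a biological fact that arithmetic cannot supply. When both populations are present, about 6 million conventional cells bring protection, while 2–3 million do not. Without either population, protection fails.

It follows that severity does not rise with N. The smaller inoculum produces severe colitis and the larger leaves normal colons, whichever instrument examines them. The switching point is uncertain, so intermediate doses need histological confirmation rather than interpolation.

To raise T and keep disease, deplete B220+ cells as well, then count out 20 million. For this imaging series, inject 20 million CD25-depleted splenocytes intravenously, set humane endpoints for a disease usually fatal in four to five weeks, and capture the range of severity as it develops.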